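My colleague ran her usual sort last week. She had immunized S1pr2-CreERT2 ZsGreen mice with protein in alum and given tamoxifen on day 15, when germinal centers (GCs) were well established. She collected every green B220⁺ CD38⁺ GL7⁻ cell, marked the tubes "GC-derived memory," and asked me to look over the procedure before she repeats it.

Add a division-history reporter before repeating this sort. Perhaps half the cells in those tubes never passed through a GC, because this driver also tags activated B cells that enter memory directly. That continues on day 15 and beyond.

Cross in Vav-tTA and Col1a1-tetO-H2B-mCherry, so that red fluorescence halves with each division once doxycycline is given. To keep day 15 tamoxifen, inject 2 mg doxycycline intraperitoneally on day 12, follow with six days of 1 g/L in 5% sucrose water, and harvest on days 18–25. Within each mouse, keep the green memory cells that are as faint in red as GC cells, and separate those resembling follicular cells.

Neither easy shortcut repairs the present sort. Taking only switched cells throws away upward of half the desired population, and fishing with antigen can concentrate the contaminants.

The new tubes should read "predominantly GC-derived," since division also occurs outside GCs. Experience elsewhere is mixed, so confirm that the faint fraction is more mutated and the bright fraction almost wholly unswitched.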